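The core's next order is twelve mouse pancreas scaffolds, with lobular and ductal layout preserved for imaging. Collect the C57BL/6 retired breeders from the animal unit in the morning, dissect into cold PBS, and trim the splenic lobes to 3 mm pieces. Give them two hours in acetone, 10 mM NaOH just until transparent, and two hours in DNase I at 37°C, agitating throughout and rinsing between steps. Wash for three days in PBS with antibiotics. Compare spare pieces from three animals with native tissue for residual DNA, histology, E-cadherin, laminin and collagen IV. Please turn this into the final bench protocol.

The step that bothers me is the two hours at 37°C. A short solvent, alkali and nuclease sequence works if the tissue does little to its own matrix meanwhile, but pancreas is packed with digestive zymogens. Acetone disrupts their membranes without reliably destroying the enzymes, and I cannot count on brief 10 mM NaOH to inactivate them throughout a 3 mm piece. In warm DNase buffer, a little active trypsin could activate the rest and attack the basement membranes outlining lobules and ducts. I don't know how much will survive, but the staining would reveal damage only after all twelve were processed.

Fat in retired breeders worries me less, since trimming and acetone address it. Alkali damage is limited by stopping at transparency, and the DNA assay and histology cover incomplete clearing. I expect E-cadherin to disappear with the cells, so laminin and collagen IV are my guides to preserved layout. Morning collection does need specifying, because pancreas from previously culled animals could already be digesting itself.

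I will collect the mice alive and euthanize each immediately before dissection. I will also include soybean trypsin inhibitor at 0.1 mg/mL with fresh 0.5 mM AEBSF in the dissection PBS, rinses, DNase solution and first day's washes. At the bench, I will dissect into cold PBS, trim the splenic lobes to 3 mm and reserve native comparison tissue. With gentle agitation and rinses between steps, the pieces get two hours in acetone, 10 mM NaOH just until transparent, rinsing to neutral pH, and two hours in DNase I in its magnesium and calcium buffer at 37°C. After three days in PBS with antibiotics at 4°C, changed daily, spare pieces from three animals go for residual DNA, histology, E-cadherin, laminin and collagen IV.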